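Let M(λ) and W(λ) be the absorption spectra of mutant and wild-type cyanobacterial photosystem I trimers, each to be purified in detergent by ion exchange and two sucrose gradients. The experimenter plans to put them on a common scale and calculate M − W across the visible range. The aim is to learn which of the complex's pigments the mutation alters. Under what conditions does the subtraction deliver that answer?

Absorbances add. Divide each spectrum by its 550–750 nm area and multiply by its chlorophylls per monomer. Each then equals P + nC, where P belongs to the integral pigments, C is the spectrum of loose carotenoid accompanying the complex, and n is its amount. Hence:

M − W = (P_mut − P_wt) + (n_mut − n_wt)C.

Plain subtraction isolates the first term only when the loose amounts match. They can remain unequal after this purification in dodecyl maltoside trimers of Synechocystis wild type and Red_a, and other pairs should be treated as possibly affected. A wild-type excess gives a dip at 350–520 nm. Since C is negligible in the red, normalizing there cannot cancel it.

The second term must therefore be reduced physically. Run both samples through another 10–30% sucrose gradient at 242,832 × g for 12 hours, collect the trimers and repeat the subtraction. In those Synechocystis samples, this largely removes the loose signal while barely altering the red difference.

Keep the first curve, since any real strain difference in n is erased too. Overlay the two, and assign to P only the features that persist.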